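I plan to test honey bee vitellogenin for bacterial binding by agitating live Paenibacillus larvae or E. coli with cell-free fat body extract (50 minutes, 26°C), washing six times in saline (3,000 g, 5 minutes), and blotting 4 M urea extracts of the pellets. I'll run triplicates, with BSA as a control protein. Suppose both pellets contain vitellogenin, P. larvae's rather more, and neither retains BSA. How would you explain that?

A pellet collects anything that sediments, so the first alternative to consider is vitellogenin aggregating on its own. BSA wouldn't reveal that, because it is a very soluble protein, whereas vitellogenin is a large lipid carrier in a crude extract. Nor would washing necessarily remove aggregates, since they could come down each time. However, 3,000 g for five minutes mainly collects particles approaching bacterial size, far larger than soluble vitellogenin or small oligomers. A normally soluble protein in a cleared extract would have to clump substantially within 50 minutes at 26°C. That is possible but less likely than binding, particularly as vitellogenins are known to recognise bacterial surface components. Carried-over liquid is less plausible still, given six washes and no retained BSA.

The comparison between species is weaker, because the errors needn't cancel. P. larvae and E. coli differ in size, surface area per unit of optical density, pelleting and response to urea. Even a 10% relative difference in recovery per wash compounds to nearly twofold over six washes, which could easily account for “rather more”.

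I'd explain the result as vitellogenin binding to both bacteria, plausibly through peptidoglycan or teichoic acids on Gram-positive P. larvae and lipopolysaccharide on E. coli, with the BSA result arguing against indiscriminate protein trapping. Pre-spin the extract and carry a bacteria-free tube through the procedure, which I'd expect to give little or no band, and include bacteria-only lanes to confirm the band's source. The stronger P. larvae signal could reflect more accessible binding sites, but I wouldn't call it a preference or higher affinity without titrating vitellogenin and normalising to recovered bacteria. Showing that the binding is direct, rather than bridged by something in the extract, would take purified protein.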